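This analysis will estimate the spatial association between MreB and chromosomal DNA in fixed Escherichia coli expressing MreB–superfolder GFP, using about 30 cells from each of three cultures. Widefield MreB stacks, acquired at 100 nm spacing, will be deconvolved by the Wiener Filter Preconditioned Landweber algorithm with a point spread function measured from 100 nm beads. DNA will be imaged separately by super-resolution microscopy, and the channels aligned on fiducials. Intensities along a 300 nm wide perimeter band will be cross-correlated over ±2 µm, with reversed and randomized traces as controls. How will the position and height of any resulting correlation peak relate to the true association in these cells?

I start with light from MreB, which the microscope blurs and deconvolution partly reassigns. Could that step manufacture a correlation? It can sharpen noise or produce ringing, but it never sees the DNA image, so those errors have no reason to line up with DNA features. With a measured point spread function, any displacement should be small compared with the roughly 250 nm optical resolution. Fiducial alignment should likewise leave errors of only tens of nanometres.

Next I keep the perimeter band, leaving most interior DNA behind, so I am measuring association near the envelope. Both signals may fall at the poles, which could give a broad correlation from cell shape alone. Randomization destroys that pattern, but reversal about the cell's symmetry axis largely retains it, making the reversed trace the more useful comparison for a narrow local peak.

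Finally, I correlate traces of unequal resolution. Residual blur broadens the peak, and noise generally lowers it, but neither systematically moves its centre.

I would therefore expect a peak exceeding the controls to reflect real spatial association, centred near zero for coincident features or at their true offset along the perimeter, within sampling and alignment error. Its height is a fair indication of covariation at this resolution, though it is not a bound fraction or proof of molecular contact.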